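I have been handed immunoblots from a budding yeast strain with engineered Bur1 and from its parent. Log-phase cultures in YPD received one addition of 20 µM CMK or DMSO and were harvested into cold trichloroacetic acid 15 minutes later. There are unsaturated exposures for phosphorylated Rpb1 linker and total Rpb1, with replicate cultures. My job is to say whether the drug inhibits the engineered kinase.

Most people would start by dividing the phosphorylated signal by total Rpb1 and comparing drug with solvent. Is there any reason I shouldn't?

A single dose in liquid can mislead when the measurement comes late. Phosphorylation can be partly back by 60–90 minutes, about one cell cycle, making a responsive strain seem resistant. For a long treatment I would want redosing every 20–30 minutes. For a growth test I would spot dilute cells on agar with 10 µM CMK, where the block can last for days.

But these cells went into acid at 15 minutes. That is when inhibition should be evident, and well before recovery would matter. The ordinary analysis stands.

I'll subtract background, calculate the ratio for each lane, and divide each CMK value by the same strain's DMSO value. A reproducible drop confined to the engineered strain means the drug works. My conclusion will apply to that time point. Labs disagree about how long inhibition persists, so anyone extending the treatment should blot later samples.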